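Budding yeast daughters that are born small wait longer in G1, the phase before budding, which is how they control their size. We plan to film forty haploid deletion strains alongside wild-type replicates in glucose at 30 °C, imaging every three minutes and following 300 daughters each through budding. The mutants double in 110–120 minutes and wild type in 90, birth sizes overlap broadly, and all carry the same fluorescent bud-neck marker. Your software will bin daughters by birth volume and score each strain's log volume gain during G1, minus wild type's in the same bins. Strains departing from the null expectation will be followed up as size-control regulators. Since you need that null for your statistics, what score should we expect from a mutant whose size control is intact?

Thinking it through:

Zero is the tempting answer, since matching birth volumes seems to put the strains on equal terms. But for roughly exponential growth, log volume gain equals growth rate multiplied by time in G1. The score therefore contains both how long a daughter waits and how fast she grows while waiting.

Doubling times of 110 to 120 minutes imply growth rates about 0.82 to 0.75 times wild type's. If a mutant keeps exactly the normal relationship between birth size and waiting time, it gains only that fraction of the normal log volume. For a 40-minute G1, wild type gains 0.31 in natural log units and a 120-minute mutant gains 0.23, scoring about minus 0.08. Smaller daughters wait longer, so their deficit is larger, which could even resemble weakened size control.

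Would intact control make up the difference? It would if cells waited for a fixed volume regardless of growth rate. However, budding yeast's size control is imperfect, G1 includes a roughly timed stretch before budding, and slower-growing cells generally bud smaller. I would not assume full compensation, although some extra waiting could pull scores towards zero.

The shared marker should affect all strains similarly, and broadly overlapping birth sizes make the bins comparable, so neither worries me. Nor will noise hide the offset. If scatter between cells were, say, 0.2, then 300 daughters would give a standard error near 0.012. Testing against zero would risk flagging most of the forty strains simply for growing slowly.

I would expect a negative score, roughly 18 to 25 percent of wild type's log gain in each bin. I am fairly confident of the sign and less so of the magnitude. Set each strain's null to wild type's gain multiplied by the mutant-to-wild-type growth rate ratio, minus wild type's gain. Take those rates from G1 growth in the films, since doubling time averages over the whole cycle, and follow up strains departing from that expectation.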